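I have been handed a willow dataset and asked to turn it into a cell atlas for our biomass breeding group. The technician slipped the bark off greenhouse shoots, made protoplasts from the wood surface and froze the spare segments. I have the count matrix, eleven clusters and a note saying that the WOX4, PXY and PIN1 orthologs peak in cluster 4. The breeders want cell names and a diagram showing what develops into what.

I am tempted to start at cluster 4, but what was left after peeling? Probably few initials. In poplar, rays express those same genes, so I could be putting the end of a lineage at its beginning. A probe lighting up beside the cambium would not help, since rays reach that far. Neither would distance from the fiber cluster.

What I need most is an independent transcriptome for each endpoint. I can cryosection the spare segments at 16 micrometers and laser-dissect about 1.6 square millimeters per replicate, three replicates per type. I will cut fibers from cross sections and vessels with visible pits from tangential sections. Rays must come from the middle of tangential sections, because they slant over fibers at the margins. They will take about six times longer.

After sequencing, I will ask which reference each cluster correlates with across all genes, and with which it shares most upregulated genes, at twofold or more and adjusted P under 0.05. Only matching answers earn a name.

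Do the names then make sense? I expect photosynthesis transcripts in rays, expansins in vessels, and abundant secondary-wall and monolignol transcripts in fibers. Some monolignol expression in rays won't worry me. If ANT and PEAR1 are barely detectable, the initials and phloem probably went with the bark.

Arrows come last. I will follow endpoint genes backward, looking for one ray origin and one fusiform origin, since similar intermediates can blur them together. Meristem genes should crest there, wall genes should build toward vessels and fibers, and serial tangential sections should agree. HD-ZIP III varies too much among species to decide anything.

If I cannot get the microscope, photosynthesis genes and tangential staining along rays would justify calling cluster 4 a putative ray endpoint. Anything murkier gets no name or arrows.

Other labs have had mixed results, and willow may differ, so I must test this suspicion. Without lineage tracing, my diagram stays a hypothesis.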